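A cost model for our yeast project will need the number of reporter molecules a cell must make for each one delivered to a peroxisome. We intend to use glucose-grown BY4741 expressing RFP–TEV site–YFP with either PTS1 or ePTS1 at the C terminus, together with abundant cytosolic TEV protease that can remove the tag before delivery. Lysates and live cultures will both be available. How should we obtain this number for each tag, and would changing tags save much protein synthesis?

Most people would first divide total reporter by intact reporter on a western blot. That would give both tags the same cost, because their blots match, even though ePTS1 enriches peroxisomal RFP around tenfold more at high protease. Continued cutting inside peroxisomes is only one possible reason, and poor blot sensitivity is another.

Derive the cost from where RFP settles. Early cleavage strands it in the cytosol, while early import places it in peroxisomes. Image live cells confocally at the same high protease level, and let B be mean peroxisomal brightness divided by mean cytosolic brightness. Amount scales as brightness times volume, so the two pools stand as Bv to 1 − v, where v ≈ 0.0085 is the peroxisomes' share of the cell. The delivered fraction is therefore about Bv/(Bv + 1 − v), and its reciprocal gives the cost:

N = 1 + (1 − v)/(Bv) ≈ 1 + 117/B.

If B were 4 for PTS1 and 40 for ePTS1, the costs would be roughly 30 and 4 molecules per delivery. Enter your own image-derived values as estimates, since v is assumed, and budget around the tag with the lower N.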